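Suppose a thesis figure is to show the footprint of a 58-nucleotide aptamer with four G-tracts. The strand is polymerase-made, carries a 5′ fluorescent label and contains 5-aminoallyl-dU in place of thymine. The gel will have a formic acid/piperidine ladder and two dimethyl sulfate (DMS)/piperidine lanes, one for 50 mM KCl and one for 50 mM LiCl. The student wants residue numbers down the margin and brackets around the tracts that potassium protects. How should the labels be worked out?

Start from what makes a band. Only fragments that keep the 5′ label are visible, so each band reports a cut at a particular distance from that end. Counting upwards gives residue numbers only if you know which residues can be cut.

In ordinary DNA, the formic acid reaction cuts at A and G, the DMS reaction cuts mainly at G, and thymine leaves a gap in both. A shared band therefore means G.

In enzymatically made aptamer DNA, both reactions also cut at aminoallyl-dU. A shared band now means either G or the analogue, so agreement between lanes cannot distinguish them. Count one modified residue as a purine and every label above it moves one purine out of register. Count two and the offset doubles. The missing information has to come from the sequence, which gives this procedure.

1. Mark every aminoallyl-dU on the known sequence before labelling any guanine. This step matters most, because all the numbering rests on it.
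2. Prepare the ladder from the same modified strand, so that its fragments correspond to those in the DMS lanes.
3. Add 2 μl of 10% DMS to each 20 μl sample for 2 minutes at room temperature. Quench, precipitate and treat with 1 M piperidine at 90 °C for 30 minutes.
4. Working upwards with the sequence, assign ladder bands to A, G and aminoallyl-dU. It isn't established that every modified site gives a band, so allow for one at each without forcing the totals to agree.
5. Assign DMS bands to G and aminoallyl-dU, giving the analogue its own symbol. Otherwise, a modified residue beside a protected tract could pass for an exposed guanine.
6. Compare KCl with LiCl at the guanines alone.

Draw the brackets around the G-tracts that fade in potassium, and identify the aminoallyl-dU symbol in the legend.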